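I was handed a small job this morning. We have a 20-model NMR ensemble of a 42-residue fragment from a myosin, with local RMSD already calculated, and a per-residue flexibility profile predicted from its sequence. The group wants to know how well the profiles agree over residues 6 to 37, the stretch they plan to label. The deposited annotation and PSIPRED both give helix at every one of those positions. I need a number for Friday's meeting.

Every residue I am scoring is helical, both as observed and as predicted. With a mixture of loops, strands and helices, I would worry that a predictor could correlate just by recognizing loops, and I would require it to beat a secondary structure ranking. Here that ranking would be constant, so it cannot account for any agreement. I will calculate the ordinary Spearman correlation between prediction and local RMSD over residues 6 to 37, plot the two profiles, and present the result as describing this one helix.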